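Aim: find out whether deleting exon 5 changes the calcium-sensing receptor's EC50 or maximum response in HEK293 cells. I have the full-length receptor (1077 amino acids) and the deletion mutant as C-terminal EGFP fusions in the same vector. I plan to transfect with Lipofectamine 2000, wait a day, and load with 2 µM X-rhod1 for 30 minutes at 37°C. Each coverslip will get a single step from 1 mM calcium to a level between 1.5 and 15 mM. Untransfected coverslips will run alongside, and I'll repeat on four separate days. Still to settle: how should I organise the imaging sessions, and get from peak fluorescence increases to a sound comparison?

If this misleads despite clean controls, the likeliest cause is surface expression, since EGFP also reports receptor trapped inside the cell. That is quite plausible for an extracellular deletion. Your functional comparison would still hold, but attributing a weaker response to signalling would require a surface measurement.

The tag could disturb folding or coupling, but it would have to affect the constructs unequally to create a difference. This receptor generally tolerates C-terminal fusions, and yours sits far from the deletion, so that is unlikely. Dye saturation could flatten the maxima, although X-rhod-1's affinity of roughly 0.7 µM leaves reasonable headroom, which a final ionomycin addition can confirm.

Go ahead, running both constructs and untransfected cells across all concentrations each day, in interleaved order with fixed loading times and imaging settings. Select cells by comparable EGFP brightness before seeing their responses, and keep non-responders. Calculate background-subtracted peak ΔF/F₀, average per coverslip, and subtract the matching untransfected response. Fit a Hill curve per construct per day, then compare log EC50 and maximum as four day-matched pairs, expressing the mutant maximum relative to that day's wild type. If the mutant is flat or never plateaus, report its response at 15 mM and leave its EC50 undetermined.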